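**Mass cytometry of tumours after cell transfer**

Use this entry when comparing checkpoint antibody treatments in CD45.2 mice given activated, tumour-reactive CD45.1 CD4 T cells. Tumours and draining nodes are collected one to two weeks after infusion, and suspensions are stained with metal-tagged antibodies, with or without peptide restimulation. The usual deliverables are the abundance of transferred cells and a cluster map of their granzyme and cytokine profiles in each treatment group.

1. **Save an infusion sample.** Its purity and CD4 level provide the baseline. Only stringently sorted input can support a later claim of conversion over outgrowth.
2. **Prepare tissue without CD4 selection.** Many donors in a tumour may be CD4-negative by this stage, whichever instrument reads them.
3. **Export every live, single CD45.1-positive cell for clustering.** This step matters most. Exporting only CD4-positive events, or keeping only clusters annotated as CD4 T cells, drops donors that tend to have more granzyme and less cytokine co-production. Abundance and cytotoxic potential then read too low, and polyfunctionality too high. Set the CD45.1 threshold on tumour-bearing animals that had no infusion.
4. **Subdivide by CD4 afterwards.** Determine the negative fraction, f, for each tissue, day and treatment. Use unstimulated material, since the assay stimulus can depress CD4.
5. **Tabulate pooled and subset results.** Total abundance is CD4-positive abundance divided by (1 − f). A pooled marker frequency is (1 − f)P + fN, where P and N are its frequencies in the positive and negative subsets. Use a cell count from the original suspension to obtain absolute numbers.
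6. **Verify the negative events.** Require TCRβ and a cognate peptide response, and exclude CD8, B-cell, NK, myeloid and erythroid signals to rule out contaminants. Test for internalisation by staining CD4 after permeabilisation.
7. **Keep live cells for killing assays.** Mass cytometry destroys its sample. Sort both subsets by fluorescence and incubate each for 16 hours, at ten effectors per target, with equal numbers of differently dyed MHC-II-positive targets bearing cognate or irrelevant peptide. Percent killing is 100 × (1 − R/R₀), using surviving cognate-to-irrelevant ratios with (R) and without (R₀) effectors.
8. **Check each new model.** Support comes from limited mouse work with one receptor, and the subset is not known to be essential for tumour control.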